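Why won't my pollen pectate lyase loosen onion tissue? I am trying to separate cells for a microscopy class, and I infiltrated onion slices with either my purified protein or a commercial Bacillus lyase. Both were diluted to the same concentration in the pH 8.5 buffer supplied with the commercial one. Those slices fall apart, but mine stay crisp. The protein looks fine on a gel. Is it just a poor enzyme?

Possibly, but the supplier picked that buffer for its own product, and pH alone can separate mush from no visible effect. Find out what yours prefers. Test both enzymes on polygalacturonate plus calcium in overlapping buffers spanning about pH 4 to 10, and look for the steepest absorbance increase at 235 nm. Dialyze each into whichever buffer wins, and save the outside liquid to infiltrate control slices. Compare equal doses, each against its own control. I know of no direct evidence in onion, so repeat your original condition too.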